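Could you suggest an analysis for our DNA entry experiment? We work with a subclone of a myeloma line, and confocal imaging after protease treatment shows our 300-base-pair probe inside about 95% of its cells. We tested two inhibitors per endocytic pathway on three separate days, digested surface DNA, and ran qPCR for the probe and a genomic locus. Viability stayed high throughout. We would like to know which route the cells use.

You can use the standard comparison with vehicle. Drug-induced leakage overwhelms this assay when genuine uptake is confined to rare cells, since a little damage among the rest then supplies most of the DNA. Almost all your cells take up the probe, so that amplification is absent. Normalize the probe to the genomic locus, express each treatment relative to that day's vehicle, and report the mean ratio and its uncertainty across days. Favor a route when both of its inhibitors consistently reduce the internalized probe.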